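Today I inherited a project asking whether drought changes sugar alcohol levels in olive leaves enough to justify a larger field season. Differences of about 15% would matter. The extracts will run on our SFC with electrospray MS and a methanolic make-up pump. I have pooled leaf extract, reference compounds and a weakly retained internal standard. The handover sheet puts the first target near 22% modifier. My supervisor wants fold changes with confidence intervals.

Most people would start at 2% modifier to hold the standard on the column, then trust the make-up solvent to keep the spray even. But the standard would emerge in CO2-rich eluent, where the spray can pulse anyway. Its area could wander while its retention time looked perfect.

That matters because my fold changes come from area ratios. For independent errors, the relative standard deviations combine as RSD(ratio) ≈ √(RSD(analyte)² + RSD(standard)²). If the standard were three times as noisy as a target, normalising would roughly triple my analytical scatter, and a modest drought response could disappear inside the confidence interval.

I will therefore work in this order.

1. I will scout to 50% modifier on a hybrid-silica diol column at 40 °C, using 20 mm ammonium formate in methanol, and check that every target is detected.
2. I will work out the composition at which the first target elutes, correcting for gradient delay, since the handover figure may ignore it.
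3. If 22% holds, I will start at 18%. This is the main change, because it keeps the standard out of the most CO2-rich conditions.
4. I will inject spiked pool six times at 18% and six times at 2%, comparing RSDs for the standard, the targets and the ratios. Erratic early peaks beside steady later ones would point to pulsing.
5. I will confirm that the early targets remain separated and the standard clears the solvent front. If it does not clear it, or normalising worsens precision, I will use a labelled sugar alcohol that elutes among them.

Support for the higher start is limited to preliminary work on one instrument, and our interface may behave differently. My replicates will settle that before I run the drought samples and calculate any intervals.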